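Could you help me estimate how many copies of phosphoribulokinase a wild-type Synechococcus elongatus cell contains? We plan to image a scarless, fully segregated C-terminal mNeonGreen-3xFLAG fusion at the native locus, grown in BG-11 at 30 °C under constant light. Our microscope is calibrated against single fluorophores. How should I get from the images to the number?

You will be counting in a modified cell and reporting on an unmodified one. Attaching a label can change how much of a protein accumulates, even with its regulatory sequences intact, and no optical calibration can recover molecules that aren't there.

Your images will therefore give the abundance of the fusion, which probably understates the native enzyme. In S. elongatus, this tag tends to cut protein levels roughly in half, Calvin cycle enzymes included, possibly because the fusion is degraded.

Convert fluorescence to tagged copies, then divide by r, the ratio of tagged to wild-type abundance. Without a measurement, take r as 0.5, so that 10,000 fusions imply about 20,000 native copies. That default rests on few proteins, so allow wide uncertainty, including no loss. If accuracy matters, measure r by mass spectrometry of whole-cell lysates from about four matched cultures per strain.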